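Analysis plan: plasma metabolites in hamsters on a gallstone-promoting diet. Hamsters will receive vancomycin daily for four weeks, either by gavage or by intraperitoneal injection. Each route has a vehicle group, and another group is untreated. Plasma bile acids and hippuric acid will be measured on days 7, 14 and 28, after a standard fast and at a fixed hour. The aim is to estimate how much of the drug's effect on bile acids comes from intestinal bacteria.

We will not assume that oral minus injected equals the bacterial contribution. Although vancomycin is poorly absorbed and mainly cleared by the kidneys, repeated injection can lower secondary bile acids and hippuric acid in rats, much as gavage does. Subtraction could therefore cancel part of the effect we want. Delivery through bile is unproven, and hamsters need their own verification.

1. Measure fecal vancomycin and community composition in both dosed arms. Stable composition alone will not clear the injected arm.
2. Calculate log10(value / median of concurrent untreated controls). Fit treatment and day as fixed effects and hamster as a random effect, contrasting each arm with its vehicle.
3. Cluster the contrast t-values of responsive metabolites by Ward's method.
4. Count rising taurine-conjugated primary bile acids as support for gut exposure, without letting their absence exclude it.
5. Interpret hippuric acid alongside kidney injury markers, since it also depends on host conjugation and excretion.

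If the injected profile resembles the oral one and several secondary bile acids fall repeatedly, we will report both vehicle contrasts and omit the subtraction.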